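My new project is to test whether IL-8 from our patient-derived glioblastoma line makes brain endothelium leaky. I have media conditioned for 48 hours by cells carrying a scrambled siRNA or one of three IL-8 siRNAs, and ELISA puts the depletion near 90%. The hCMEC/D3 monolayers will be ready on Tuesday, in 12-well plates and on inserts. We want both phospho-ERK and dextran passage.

Most people would begin by pipetting each medium straight onto the cells. I could easily see no difference that way, because glioblastoma medium can be potent enough that the remaining tenth of the IL-8, helped by VEGF and Gro-α, probably still saturates the response.

Tuesday is for titration, then. I expect to end up near 1:20, which means replacing all the starvation medium in a well with a warm mix of 50 µL conditioned and 950 µL serum-free medium. That figure rests on one cell pairing, so I will bracket it with neat, 1:5, 1:50 and 1:100 control medium, and go weaker if necessary. I will lyse for ERK at 5 minutes and read 40 kDa FITC-dextran, at 1 mg/mL, after about an hour.

Each assay gets its own fixed dilution, just short of its plateau and well clear of baseline. Only then will I replicate scrambled against knockdown, diluted alike, with an IL-8 add-back. Less leak would mean that IL-8 contributes at that strength, and my write-up will include whatever the neat medium did.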